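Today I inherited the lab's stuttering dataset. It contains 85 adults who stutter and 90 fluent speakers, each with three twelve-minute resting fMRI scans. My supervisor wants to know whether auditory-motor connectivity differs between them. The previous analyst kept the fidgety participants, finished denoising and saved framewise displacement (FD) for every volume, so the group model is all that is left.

Most people would covary mean FD and move on. Yet frequent small shifts and a few big jolts can average alike, so my groups could match while moving quite differently.

I will therefore extract twelve descriptors per scan. The easy ones are FD's mean, median, standard deviation, skewness and log maximum. A gamma fit supplies shape and log scale, and MATLAB's wfbmesti supplies three Hurst values. Maximal overlap wavelets supply the 0.01–0.08 Hz variance share and the log ratio of variance above 0.08 Hz to variance at 0.005–0.01 Hz.

After averaging each person's scans and standardizing across people, I will derive principal components, check split-half loadings, and compare groups on descriptors and scores.

The crucial question is whether motion remains predictive once I regress five components from connectivity. I will test descriptors against residuals with partial least squares and permutations, removing further components until nothing is detectable.

My supervisor gets both the mean-adjusted and component-adjusted effects, with two cautions: adjustment can erase real stuttering differences, and it leaves breathing and global signal unresolved.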